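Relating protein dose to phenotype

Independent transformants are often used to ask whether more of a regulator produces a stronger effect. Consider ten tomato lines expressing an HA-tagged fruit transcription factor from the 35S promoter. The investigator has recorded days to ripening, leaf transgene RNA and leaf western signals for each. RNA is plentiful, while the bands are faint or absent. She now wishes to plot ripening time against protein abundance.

Such measurements arise from a balance between synthesis and destruction, and a constitutive promoter controls only the synthesis. Leaves may clear a factor, apparently through the proteasome, even as it accumulates in the organ where its native gene is most active. A line plotted at zero could thus contain ample protein in its fruit.

The protein axis must first be measured in suitable tissue. Locate the native expression peak by qPCR across wild-type organs and stages. For wheat PLATZ1, this principle leads to shoot apices with nodes or early elongating stems, and here it probably leads to fruit. Blot that tissue alongside leaves and untransformed controls, then measure every line at a single stage where detection is dependable.

Unexplained blanks call for an experiment on living cells. Incubate the line's leaf protoplasts in 50 µM MG132 or DMSO, sampling at zero, two and four hours. Protein appearing only under inhibition suggests proteasomal degradation.

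Support for this approach is limited and qualitative. Whether band intensity predicts phenotype, even in the right tissue, remains to be tested.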